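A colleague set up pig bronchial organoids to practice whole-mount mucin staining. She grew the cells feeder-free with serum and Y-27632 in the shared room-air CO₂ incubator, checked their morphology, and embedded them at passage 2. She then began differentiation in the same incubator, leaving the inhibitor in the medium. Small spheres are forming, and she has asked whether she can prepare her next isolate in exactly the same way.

Pig airway cells can look healthy after long expansion in room air and still produce organoids that break apart. That is the reason for using 2% O₂ when taking them toward passage 30. Her cells, however, were embedded at passage 2 with Y-27632, when the oxygen used for growth has little bearing on the outcome. The shared incubator was a sound choice for both phases. She should finish differentiation, stain as intended, and repeat the procedure unchanged with the next isolate.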